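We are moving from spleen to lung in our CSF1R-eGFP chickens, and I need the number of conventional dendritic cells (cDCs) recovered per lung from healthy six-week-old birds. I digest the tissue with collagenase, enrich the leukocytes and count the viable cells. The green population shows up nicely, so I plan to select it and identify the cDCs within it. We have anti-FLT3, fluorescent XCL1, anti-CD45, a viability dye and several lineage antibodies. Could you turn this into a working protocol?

Identify cDCs by FLT3 and XCR1 among all live single leukocytes, and leave eGFP until they have been counted. In spleen, roughly a fifth of cDCs show little or no eGFP, although they carry as much surface CSF1R as the others. Starting with green cells discards them, and starting with bright green cells loses more, since even reporter-positive cDCs are dimmer than macrophages.

These gates need revalidating in lung, so stain spleen from the same bird alongside it.

1. Draw a generous leukocyte scatter gate and remove doublets.
2. Exclude cells that take up the viability dye. XCL1, your probe for XCR1, also sticks to dead cells without the receptor.
3. Select CD45-positive cells.
4. Display FLT3 against XCL1 binding for all of them. Place the XCR1 cutoff with a fluorescence-minus-one control and the FLT3 cutoff at the bottom of the distinct bright cluster.
5. Count the FLT3-high XCR1-positive events. Leave out weaker FLT3 staining, which in spleen includes macrophage-like cells.
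6. If you want to describe reporter expression, divide this population by eGFP, using lung from a non-transgenic bird as the negative. Both parts stay in the total.

The number of cDCs recovered is (step 5 events ÷ live singlet events) × viable cells recovered from that same lung preparation.

To validate the gate, check that almost every FLT3-high cell binds XCL1. Both eGFP fractions should be MHCII-high and lack MRC1L-B (KUL01), CD3 and Bu-1. If the spleen control has no eGFP-negative or low cDCs, look for a leftover eGFP gate or acquisition threshold.

The one-fifth figure rests on limited evidence from young spleens in one line, so measure the share in each lung instead of borrowing it. Report your result as FLT3-high XCR1-positive cDCs, because other dendritic cell types could sit at lower FLT3 levels.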